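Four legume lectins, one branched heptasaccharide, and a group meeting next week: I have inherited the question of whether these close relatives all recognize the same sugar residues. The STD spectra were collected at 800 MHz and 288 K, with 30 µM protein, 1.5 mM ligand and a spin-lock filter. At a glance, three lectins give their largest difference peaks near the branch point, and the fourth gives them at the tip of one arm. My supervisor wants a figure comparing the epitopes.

A quick set of normalized maps would announce that the fourth lectin has moved to the tip, when it might hold the branch point just as the others do. Exchange between free and bound sugar can widen binding-site resonances so much that their STD is lost, and the best survivor becomes 100% by default. A 50-fold excess does not rule this out. The extra width goes roughly as pΔω²/(πk) in fast exchange, for bound fraction p, angular shift difference Δω and exchange rate k, so our high field adds to the risk.

My first measurement is therefore the heptasaccharide by itself, in matching buffer at 800 MHz and 288 K. Signals that are broad there say nothing about binding and remain undetermined.

Next comes the step that decides the figure. I will superimpose this reference on each lectin's off-resonance spectrum and inspect all assigned widths and heights before selecting reporters. I will also acquire spectra without the spin-lock, which penalizes broad peaks.

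Lectins with no marked selective broadening get the usual (I_off − I_on)/I_off, normalized to their strongest proton. Only these will be compared numerically.

Any lectin that severely broadens particular protons gets a qualitative panel. One symbol will mean probable involvement with unmeasurable STD, and another will mean clear STD. Build-up slopes cannot rescue missing peaks. If the branch point broadens while the tip shows STD, both probably participate, perhaps through alternative registers. I will reserve "no contact detected" for sharp residues without STD.

Finally, I will see whether a competing sugar narrows the affected lines and whether warming changes them, since the overlay alone does not prove exchange. Broadening across the whole spectrum would point me to shims, viscosity or aggregation. The caption must not turn linewidths into distances or affinities.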